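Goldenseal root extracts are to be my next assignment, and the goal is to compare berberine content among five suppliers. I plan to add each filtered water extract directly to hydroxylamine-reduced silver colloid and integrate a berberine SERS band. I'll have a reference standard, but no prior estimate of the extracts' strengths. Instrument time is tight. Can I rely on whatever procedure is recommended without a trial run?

Above all, I must measure closely spaced dilutions of every extract, each in fresh colloid at the same proportion and timing. In water without an aggregating agent, berberine on this colloid peaks near 1 µM and is weaker at 10–100 µM, so a rich extract might look poor. I can adopt the dilution procedure without a trial. I can't assume the peak carries over to root extracts, where it isn't established, so that needs my own scan. Where signal falls steadily from the first dilution, I'll calibrate in that range. Otherwise I'll map the curve before ranking suppliers.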